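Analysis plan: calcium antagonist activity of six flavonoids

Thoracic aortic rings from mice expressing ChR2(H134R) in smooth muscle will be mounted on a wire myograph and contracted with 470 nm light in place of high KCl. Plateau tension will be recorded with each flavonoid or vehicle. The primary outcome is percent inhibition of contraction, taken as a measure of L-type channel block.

This tension arises through native channels in dim light, whereas bright light apparently admits enough calcium through ChR2 to sustain almost full contraction despite block. We will therefore first record light-response curves (0.01 to 7 mW/mm², seven-minute exposures) with and without 1 µM nifedipine. Flavonoids will be tested on fresh rings below the highest intensity at which nifedipine removes at least 95% of tension, even though force will be submaximal. Because strong ChR2 activation also alkalinizes cells, exceeding 0.1 mW/mm² will require evidence of stable intracellular pH.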